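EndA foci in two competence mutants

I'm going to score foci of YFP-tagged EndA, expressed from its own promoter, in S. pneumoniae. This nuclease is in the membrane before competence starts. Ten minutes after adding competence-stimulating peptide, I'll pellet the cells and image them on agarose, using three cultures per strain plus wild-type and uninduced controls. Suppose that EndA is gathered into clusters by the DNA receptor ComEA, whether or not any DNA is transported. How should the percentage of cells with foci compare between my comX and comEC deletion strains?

Let's draw the chain of events. The peptide activates ComD and ComE, which switch on comX. ComX then turns on the late genes, including comEA and comEC. EndA is already in the membrane, so we are asking whether each mutant makes the receptor that gathers it. Without ComX we get essentially no ComEA. Without ComEC we lose the transport channel but keep ComEA, and by our assumption that is enough.

Now, what else differs between the strains? First, pneumococcus has two functionally redundant copies of comX. If we deleted only one, we would still get late gene expression and plenty of foci. A comX null normally means that both are gone, so this calls for a quick look at the genotype.

Second, comEA and comEC share an operon, so could our comEC deletion also remove the receptor? It would have to lower ComEA substantially. Since comEA lies upstream, ordinary polarity won't do that, and a deletion that leaves comEA intact is unlikely to matter.

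Third, we might wonder whether foci are equally visible in both strains. EndA is expressed independently of competence, so the amount of YFP should be similar, and we are redistributing protein that is already fluorescent. Ten minutes is also around the peak of late gene expression, so ComEA should be available when we sample.

We should therefore see a much higher percentage of cells with foci in the comEC deletion, at roughly the induced wild-type level. The comX deletion, with both copies removed, should show few or none, with EndA spread around the membrane as in our uninduced controls.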